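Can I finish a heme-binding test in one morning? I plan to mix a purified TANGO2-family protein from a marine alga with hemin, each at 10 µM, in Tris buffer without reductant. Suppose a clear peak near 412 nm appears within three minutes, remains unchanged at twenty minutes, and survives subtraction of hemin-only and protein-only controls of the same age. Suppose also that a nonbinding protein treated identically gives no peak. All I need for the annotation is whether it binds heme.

Report binding from that spectrum, showing the corrected trace together with its controls. A clear peak that forms within minutes, holds steady and can't be reproduced by hemin alone answers your question.

The time to slow down is when a quick scan shows nothing. HtpA, a member of the same family from Shewanella oneidensis, goes more than four hours without a visible peak unless a reductant is present, and 5 mM dithiothreitol (DTT) gives it a faster, bigger signal. So a suspected carrier with a flat early trace deserves six hours of scanning, with and without DTT, beside controls that age with it.

In the case you describe, the peak is already there at three minutes in plain buffer. The danger with a delayed signal is that you overlook binding, and you would have seen it. That reasoning holds whatever causes the lag in HtpA. You also aren't estimating an affinity or a binding ratio, so you don't need the largest possible signal.

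State the buffer, concentrations and reading times, annotate the protein as binding heme in vitro, and finish that morning.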